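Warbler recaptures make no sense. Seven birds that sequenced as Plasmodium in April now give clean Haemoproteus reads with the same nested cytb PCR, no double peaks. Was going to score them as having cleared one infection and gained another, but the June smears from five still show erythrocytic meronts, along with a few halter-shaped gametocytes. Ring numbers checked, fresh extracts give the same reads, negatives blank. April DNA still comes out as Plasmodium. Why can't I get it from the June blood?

The June birds most likely have both parasites, and your PCR is favouring Haemoproteus. Avian Haemoproteus doesn't form meronts in red cells, so those five still have Plasmodium, while the halter-shaped gametocytes fit a Haemoproteus infection that has relapsed or become patent since April. Nested cytb PCR often amplifies only the more abundant or better-matched template, so clean traces don't exclude a mixture, and fresh extracts repeat the bias.

Run the June DNA with primers that discriminate between the genera. The multiplex of Ciloglu and colleagues (2019) separates them by product size. To test for the same lineage, align your April and June sequences, design Plasmodium primers with their 3′ ends on differences, and sequence the product. Use April DNA as the positive control and a bird carrying only Haemoproteus to check specificity, with a mixture of the two to confirm that you can detect a minority template.

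If that fails, try lineage-specific qPCR or deep amplicon sequencing of a single-round product. Cloning a few colonies could easily miss a rare template.

Score the five as coinfected, and leave the other two unresolved until tested, since chronic Plasmodium is often invisible on smears. Test the April extracts specifically for Haemoproteus too before calling it newly acquired, because the masking can work in either direction.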